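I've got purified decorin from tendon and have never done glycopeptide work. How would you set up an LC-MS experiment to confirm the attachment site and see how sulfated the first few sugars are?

I would trim the chain with chondroitinase ABC, digest with trypsin and run positive-mode nanoLC-MS/MS. The lyase removes tendon decorin's dermatan sulfate but leaves a linker hexasaccharide on the peptide, which marks the site and carries the first sulfates.

1. Digest about 20 µg with 10 mU of protease-free chondroitinase ABC in 50 mM Tris, 60 mM sodium acetate, pH 8, for 3 hours at 37 °C. On a gel, the smear should collapse to about 45 kDa.

2. Reduce with 5 mM DTT, alkylate with 15 mM iodoacetamide and add trypsin at 1:50 overnight. Desalt on C18, avoiding heat and prolonged acid exposure, which remove sulfate.

3. Inject about 200 ng on C18 with a 60 minute gradient of 3 to 40% acetonitrile in 0.1% formic acid. Use gentle source settings (spray near 1.8 kV), MS1 resolution of 120,000 and stepped HCD at about 20, 30 and 40%.

4. Find candidate spectra using the diagnostic ion at m/z 362.11. Search for 993.281 Da on serine, plus up to three sulfates (79.957 Da each) and one phosphate (79.966 Da), defining the whole glycan as a neutral loss. Use your species' sequence and allow semitryptic peptides, because the expected site, Ser4 of the mature protein, lies near the processed N-terminus.

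5. Confirm the site from peptide fragments retaining xylose, adding EThcD if more than one serine is plausible. Count sulfates from the intact precursor mass, since they mostly survive gentle ionization but fall off in HCD. Then compare the peak areas of the glycoforms.

Treat those ratios as approximate, because glycoforms can ionize differently and source loss can vary between instruments. A lighter form that exactly coelutes with a heavier one may be a source fragment, so soften the source if it is prominent. One positive-mode run should give both the site and the sulfate count, although locating each sulfate probably needs negative mode. Phosphate usually survives on xylose-containing fragments, which helps distinguish it from sulfate.

If you see no glycopeptide, digest with trypsin first and enrich by strong anion exchange before the lyase step, or add Glu-C to shorten the peptide. A practice run on commercial bikunin is worthwhile, since its spectra are well documented.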